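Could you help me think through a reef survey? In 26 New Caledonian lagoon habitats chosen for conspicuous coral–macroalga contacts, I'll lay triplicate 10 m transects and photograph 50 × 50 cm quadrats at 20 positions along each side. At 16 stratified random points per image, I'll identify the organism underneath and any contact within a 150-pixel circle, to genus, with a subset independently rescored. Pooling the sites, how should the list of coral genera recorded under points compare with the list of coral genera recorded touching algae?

I'll start with the effort: 26 habitats, three transects, 40 photographs each and 16 points per photograph give about 50,000 points. Could that still miss enough genera to distort the comparison? A genus covering just 0.1% of the surveyed bottom would get roughly 50 hits. Patchiness makes detection less certain than that suggests, but I'd expect only very rare or localised genera to escape. Some rare pairings will be missed, which limits a full inventory without overturning the comparison.

I also notice that a circle samples more area than a point, so a coral could enter the contact list without ever lying under a point. But if an image is a few thousand pixels wide, the circle spans only a few centimetres. It must also include a colony edge that touches a macroalga, whereas a point can land anywhere on a colony. Even at sites chosen for contacts, many edges will border sand, rock, turf or other corals. I'd therefore expect the circle to add only the odd rare genus.

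So I expect the genera recorded touching algae to form a shorter list, nested wholly or almost wholly within the list recorded under points. Common genera, probably including Acropora, Porites and Montipora, should appear on both, while many scarce ones will appear only under points. I wouldn't read absence from the contact list as resistance to algae without allowing for abundance, and I'd apply the result only to these contact-rich habitats.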